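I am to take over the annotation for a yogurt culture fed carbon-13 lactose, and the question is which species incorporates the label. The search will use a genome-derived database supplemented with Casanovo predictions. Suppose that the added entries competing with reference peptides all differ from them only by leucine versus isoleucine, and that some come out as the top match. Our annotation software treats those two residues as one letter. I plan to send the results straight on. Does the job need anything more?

Same-mass rivals would worry me if winning a spectrum broke its link to a reference protein. That happens with permissive Casanovo databases in labeled E. coli mock communities, and it is the reason to filter above 0.99 before searching.

My rivals only swap leucine and isoleucine, though, and the annotation reads both spellings identically. Whichever wins, the label reaches the same protein and species. Removing these entries would rescue no assignments. I'll keep both forms, apply the usual 1% spectrum-level false discovery rate, and annotate as planned.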